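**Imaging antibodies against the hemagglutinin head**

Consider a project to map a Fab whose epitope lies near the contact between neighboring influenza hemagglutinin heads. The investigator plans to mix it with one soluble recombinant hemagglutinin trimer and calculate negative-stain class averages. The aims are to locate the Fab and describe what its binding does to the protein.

The images will describe a particular pairing of antibody and construct. With HIV-1 and SIV Env, some V2 Fabs are found only on single protomers of one protein, although they bind stabilized HIV-1 CH505.N156Q trimers intact. For hemagglutinin, this precedent is a reason to test a second construct before concluding that a Fab always splits trimers. It does not identify which construct will work.

Choose another soluble hemagglutinin that the antibody recognizes, differing in strain or stabilization. If purification uses a conformation-sensitive antibody, check that the new protein binds it. Confirm by EM that each preparation starts as trimers, then incubate it equally with and without Fab and compare protomer counts. Judge success by class averages showing Fab on assembled trimers, because free protomers can also produce a binding signal.

For this project, screen two constructs and reconstruct whichever gives intact complexes. Report dissociation for a named construct when its protomer count rises above that of its Fab-free control.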